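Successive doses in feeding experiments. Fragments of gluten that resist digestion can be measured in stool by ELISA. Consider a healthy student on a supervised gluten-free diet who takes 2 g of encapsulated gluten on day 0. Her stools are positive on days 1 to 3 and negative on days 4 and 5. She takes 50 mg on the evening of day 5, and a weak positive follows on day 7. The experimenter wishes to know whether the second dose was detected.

The result must be recorded as "indeterminate, possible carryover". Excretion after gram doses is intermittent, and peptides may return after several negative days, a week or more from ingestion. Neither the gap nor the weak signal identifies the source.

To attribute a positive, measure its delay from every preceding dose and accept a source only when exactly one window fits. Provisional windows are 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. This stool fits both. Across participants, report detection with such cases counted first as detected and then as undetected. If all share this schedule, the later dose cannot be isolated.

A better experiment gives 50 mg first and waits about four days. Following gram doses or an ordinary diet, it requires both negative stools and more than a week's delay. Two weeks is conservative, though untested. Because the frequency of rebound is uncertain, check it in participants who receive only the large dose under identical sampling and negative-stool rules.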